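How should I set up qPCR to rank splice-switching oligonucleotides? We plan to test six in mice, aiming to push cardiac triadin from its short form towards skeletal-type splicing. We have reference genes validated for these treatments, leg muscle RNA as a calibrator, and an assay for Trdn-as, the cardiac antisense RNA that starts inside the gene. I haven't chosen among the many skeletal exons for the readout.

Best answer: Most people would ask whether treatment shifts your normalisers, but you have validated them. The harder matter is choosing a sequence because a catalogue calls it unique. Catalogues omit things, and whatever they omit gets attributed to your target. Fly drivers listed as salivary-gland-specific can kill larvae when linked to a death gene, probably through activity elsewhere, making the glands look indispensable.

The omission here is a first exon beside the Trdn-as promoter. In mouse heart that promoter also fires in the sense direction, and the resulting RNA splices onto all the later triadin sequence. Distal primers would report it as long isoform, shrinking fold changes so that a useful oligonucleotide might look feeble.

Keep your forward primer upstream of the internal promoter. Go from the last shared sequence, near exon 8, into the first skeletal-specific exons, near 9–10, leaving out the cardiac-specific end. Check these landmarks in your annotation, because numbering differs. Make sure the product depends on splicing, since antisense transcription itself reaches exon 8.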